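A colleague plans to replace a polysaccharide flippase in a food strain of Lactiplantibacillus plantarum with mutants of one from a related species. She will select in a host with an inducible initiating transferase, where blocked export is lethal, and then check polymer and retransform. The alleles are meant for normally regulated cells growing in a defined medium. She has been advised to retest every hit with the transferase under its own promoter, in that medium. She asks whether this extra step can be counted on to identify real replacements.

Yes. Carried through to removal of the backup flippase, the retest shows directly whether a variant supports growth and polymer production in the strain and medium she needs. It catches failures that her other checks miss. In serotype 2 pneumococcus, about two-thirds of the Cps23BJ flippase variants that rescue with induced entry cannot sustain cells with native entry, and neither a polymer test nor retransformation exposes them. The fraction in her organism is unknown, but a lethal block combined with inducible selection is reason enough to retest.

She should keep her checks against suppressors and then proceed as follows.

1. Build a recipient with the initiating transferase under native control and an inducible backup copy of the native flippase.
2. Keep the backup induced while placing each variant at the native flippase locus. This lets her recover the strain even if the variant is inadequate.
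3. Make two controls in the same way, one with the native flippase and one with the unmutated foreign flippase.
4. Spot serial dilutions of all strains on the defined medium, with and without inducer. The induced plate shows that the cells are viable, and the uninduced plate shows which variants may manage alone.
5. Delete the backup from each strain that grows uninduced, since leaky expression could be keeping it alive.
6. Confirm growth and polymer production in the deletion strains.

Adding more inducer to the original host cannot replace these steps. Excess precursor is only the likely cause of the pneumococcal failures, and differences in medium additives or flippase expression could also be responsible. Nor should she shorten the list by yield, because the natural flippase Cps29J gives pneumococcus less than half its usual capsule yet permits impaired growth with native entry.

She should take forward every variant that passes step 6 as a functional replacement, and record the others as rescuing only under her selection conditions.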